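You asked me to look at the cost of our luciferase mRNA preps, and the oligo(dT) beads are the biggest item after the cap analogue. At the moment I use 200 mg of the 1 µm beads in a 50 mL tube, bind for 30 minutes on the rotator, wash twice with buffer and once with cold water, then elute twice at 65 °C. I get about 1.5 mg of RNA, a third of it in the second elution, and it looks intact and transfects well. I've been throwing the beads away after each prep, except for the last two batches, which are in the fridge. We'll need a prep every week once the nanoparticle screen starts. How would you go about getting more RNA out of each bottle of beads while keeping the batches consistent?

I'd reuse the beads, keeping them for luciferase only. Start with the refrigerated batches, provided they stayed wet.

- Regenerate by the supplier's method, typically a brief 0.1 M NaOH wash, then rinse to neutral and refrigerate in storage buffer.
- Stored beads clump, hiding binding surface. Sonicate briefly before loading, check under a microscope and confirm capacity on an aliquot.
- Measure RNA in the unbound fraction and water wash. Even cold water can elute product and may clump loaded beads, so substitute buffer containing 100 to 150 mM salt and check that they resuspend smoothly. If full-length RNA remains unbound, rebind it after eluting. If none does, load more.
- Keep both elutions, using preheated water and separating while hot.

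For consistency, fix the RNA load per milligram and log yield, integrity and transfection against a frozen reference. Plan provisionally on five cycles, retiring beads when yield drops 20% or quality slips. Pooling and aliquoting preps before the screen will help further.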